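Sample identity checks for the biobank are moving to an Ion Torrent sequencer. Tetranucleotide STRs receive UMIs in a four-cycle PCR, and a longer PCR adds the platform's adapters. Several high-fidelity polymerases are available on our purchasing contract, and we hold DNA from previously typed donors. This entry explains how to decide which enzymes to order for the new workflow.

1. Begin with Phusion Hot Start II for tagging. SuperFi II can produce about double the stutter, although both proofread and have DNA-binding domains. Those features do not predict strand slippage, which occurs in PCR whatever the sequencer.
2. Tag the same single-donor DNAs with each candidate, leaving the adapter enzyme unchanged until later. The four tagging cycles can influence even raw stutter more than the long PCR does.
3. Confirm the STR share of reads at working concentrations, because scarce enzyme and primers suit some polymerases badly.
4. Report n−1, n+1 and other errors separately, each over the locus's assigned reads, so that single-base sequencing indels are not counted as stutter.
5. Repeat using consensus families of three or more reads. Expect lower values but a similar ratio between enzymes, because early slips can dominate families.
6. Examine miscalled families, since those with no correct read probably went wrong during tagging.
7. Derive fresh thresholds for every enzyme or lot. Evidence for the twofold figure is limited, and it may differ with our panel and cycling.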